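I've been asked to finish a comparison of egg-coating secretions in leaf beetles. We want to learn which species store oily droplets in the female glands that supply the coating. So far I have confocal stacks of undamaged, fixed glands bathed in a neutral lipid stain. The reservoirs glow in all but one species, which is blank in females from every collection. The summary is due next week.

Before calling that secretion droplet-free, I have to ask whether stain ever got inside. This species could have a tighter gland lining than its relatives, and every collection would share it. For now I'll put "unknown".

I'll slit more reservoirs, restain, and look at retained secretion near the slit, with a glowing species slit alongside as my handling control. Stained droplets would settle it as present. To claim absence, I need opened glands that stay blank with this stain and a chemically unrelated one, plus no matching droplets under differential interference contrast.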